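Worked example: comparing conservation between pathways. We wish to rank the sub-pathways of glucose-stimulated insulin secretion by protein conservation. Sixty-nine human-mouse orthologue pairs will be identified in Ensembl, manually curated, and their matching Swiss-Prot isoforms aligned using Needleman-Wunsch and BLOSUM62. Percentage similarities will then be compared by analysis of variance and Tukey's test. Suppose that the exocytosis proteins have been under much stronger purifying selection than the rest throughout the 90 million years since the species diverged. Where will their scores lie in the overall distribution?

Stronger purifying selection removes more amino acid changes, so over the same 90 million years your exocytosis proteins should accumulate fewer differences than the rest. Percentage similarity reflects that fairly directly, and human and mouse are close enough that repeated substitutions at the same site will barely disturb the order.

One concern is that global alignment could produce falsely low scores by forcing together mismatched isoforms or incorrectly annotated ends. A missing segment covering a tenth of a protein could cost about ten percentage points, which would matter. However, you are curating the orthologues and matching Swiss-Prot isoforms, which removes the main source of such errors. At typical human-mouse identities, Needleman-Wunsch alignments are largely unambiguous, and a few misplaced residues will not reorder whole pathways.

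There is also a ceiling, because many orthologues are already very similar and counting conservative replacements as matches compresses the scores further. This would erase the contrast only if the other pathways were also nearly invariant, which is unlikely for a mixed set of transporters, channels, enzymes and signalling proteins. As a rough illustration, 99% against 93% in a 500-residue protein is five dissimilar positions against 35, which is readily measurable.

Expect the exocytosis scores to bunch at the top of the distribution, roughly in the high 90s to 100%, with the highest sub-pathway mean. Some conserved proteins from other pathways will overlap them, and the lower tail should belong mainly to the other groups. Because the ceiling narrows their variance, check the residuals and use Welch's ANOVA with Games-Howell comparisons if needed, though that will not change the ranking.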